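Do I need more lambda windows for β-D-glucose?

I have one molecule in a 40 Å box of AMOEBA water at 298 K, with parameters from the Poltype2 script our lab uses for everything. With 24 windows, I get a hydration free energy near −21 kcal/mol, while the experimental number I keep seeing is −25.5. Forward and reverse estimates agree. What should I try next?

Check your hydroxyl oxygen quadrupoles, because extra windows cannot repair the parameters. Your script probably multiplies them by 0.7, a convention borrowed from small alcohols. In glucose, that weakens hydrogen bonding at five sites and loses roughly 5 kcal/mol altogether.

Compare them with the original gas-phase values. If they were reduced, divide all their components by the factor used, leave the hydrogens unscaled, and rerun. Expect about −26, though the experimental target is itself uncertain. This choice suits dilute glucose, but it makes already sluggish diffusion worse in concentrated solutions.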